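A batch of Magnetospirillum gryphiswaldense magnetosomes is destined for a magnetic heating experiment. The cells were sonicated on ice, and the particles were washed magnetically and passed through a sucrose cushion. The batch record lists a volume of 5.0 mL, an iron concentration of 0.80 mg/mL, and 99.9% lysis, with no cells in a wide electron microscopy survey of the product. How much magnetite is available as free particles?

Measured iron is the sum of iron in free magnetosomes and iron in surviving cells. The second term matters when lysis is incomplete, because whole cells can follow the magnet and cross the cushion, bringing unreleased crystals and other iron. Here, lysis is essentially complete and the product contains no visible cells, so that term drops out and the ordinary conversion applies.

Multiplying 0.80 mg/mL by 5.0 mL gives 4.0 mg of iron. Magnetite is 72.4% iron by mass, so the batch provides 4.0/0.724, or about 5.5 mg of magnetite.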